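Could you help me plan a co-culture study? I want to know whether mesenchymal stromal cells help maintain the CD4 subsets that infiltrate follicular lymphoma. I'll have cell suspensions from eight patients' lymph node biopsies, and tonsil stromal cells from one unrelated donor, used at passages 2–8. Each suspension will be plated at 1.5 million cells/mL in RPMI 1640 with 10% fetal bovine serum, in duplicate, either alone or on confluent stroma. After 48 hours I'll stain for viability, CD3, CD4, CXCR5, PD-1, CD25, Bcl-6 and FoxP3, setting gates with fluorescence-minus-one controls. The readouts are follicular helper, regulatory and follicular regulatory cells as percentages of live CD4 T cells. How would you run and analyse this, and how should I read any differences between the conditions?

With an unrelated stromal donor, I first wonder whether alloreactivity could induce CD25, PD-1 and FoxP3 and imitate support. It would have to recruit or expand enough cells to shift whole subsets within 48 hours. Resting stromal cells express little HLA class II or costimulatory ligand and tend to suppress T-cell responses. Only a small minority of T cells would recognise them, with little time to divide, so I doubt this would explain a substantial shift.

I also need to consider the denominator, because a subset's percentage can rise when other CD4 cells die. Doubling it that way would require losing half the total relative to the control, which counting beads would readily reveal. I would add beads and harvest both conditions identically, including adherent cells.

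I would run the study as planned, adding a baseline stain and recording stromal passage. Within live, single CD3+CD4+ cells, I would define follicular helpers as CXCR5+ PD-1-high Bcl-6+ FoxP3-negative, follicular regulatory cells as CXCR5+ PD-1+ Bcl-6+ CD25+ FoxP3+, and other regulatory cells as CXCR5-negative CD25+ FoxP3+. I would average duplicates and compare the eight patient pairs with Wilcoxon signed-rank tests, adjusting for three subsets.

I would read higher percentages on stroma, backed by higher counts, as support for those subsets by this donor's stroma. Values staying nearer baseline suggest maintenance, while counts above baseline suggest differentiation or proliferation. Unchanged percentages with higher counts mean general CD4 support. Any benefit could be direct or relayed through the lymphoma B cells.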